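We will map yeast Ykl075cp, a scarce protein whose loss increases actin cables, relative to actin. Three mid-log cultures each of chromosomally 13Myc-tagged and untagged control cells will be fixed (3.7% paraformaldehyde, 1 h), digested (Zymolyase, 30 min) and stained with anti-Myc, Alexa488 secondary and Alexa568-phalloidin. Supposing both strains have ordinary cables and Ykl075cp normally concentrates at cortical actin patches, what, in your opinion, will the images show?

My first thought is that thirteen Myc repeats make a sizeable appendage, which could inactivate the protein and leave me mapping something nonfunctional. But losing Ykl075cp increases cables, and the tagged strain, in which the fusion is the only copy, has ordinary ones. A seriously disabled fusion should resemble the deletion. The tag would have to displace most of the protein from patches while sparing its effect on cables, which is possible but unlikely.

Next I wonder whether a scarce protein will be visible at all. Spread through the cytoplasm, it might sink into the background. Here, though, it is concentrated in small spots, and each molecule carries many epitopes, with further amplification from the secondary antibody. I would expect modest but detectable signal. The untagged cells will reveal nonspecific speckling, and because they have the same phalloidin stain, they will also expose any actin fluorescence leaking into the green channel.

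Then I ask whether the preparation can preserve actin while admitting antibodies. An hour in formaldehyde holds patches well, and Zymolyase removes the wall barrier. A mild detergent in the blocking step is the usual way to ensure entry, and no methanol treatment is listed that would spoil phalloidin binding. Digestion might cost some fine cables, but it would have to strip away the much sturdier patches to change this result.

So I expect the tagged cells to show fairly faint green cortical dots that largely coincide with the red actin patches, clustered in small and growing buds and at the neck around cytokinesis. Some patches may lack detectable green, given how little protein there is. Both strains should show normal red patches and cables, with little green along the cables, and the untagged control should show only weak background with no enrichment at patches.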